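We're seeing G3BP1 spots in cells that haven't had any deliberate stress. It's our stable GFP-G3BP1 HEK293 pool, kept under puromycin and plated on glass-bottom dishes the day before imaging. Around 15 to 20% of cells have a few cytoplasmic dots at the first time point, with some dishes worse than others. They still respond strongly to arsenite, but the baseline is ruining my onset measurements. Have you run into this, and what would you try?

This is a well-known problem with GFP-G3BP1, and overexpression is the likeliest cause, because excess G3BP1 nucleates granules without stress. The variation between dishes suggests handling contributes too. First, compare diffuse GFP intensity in cells with and without dots, then work through these:

1. If the dotted cells are the brightest, sort for the dimmest 20 to 30% of GFP-positive cells, or pick clones with near-endogenous expression by western blot.
2. If brightness doesn't predict dots, drop puromycin at least 48 hours before imaging. It releases mRNA from ribosomes and can promote granules in incompletely resistant cells.
3. If dish variation persists, plate two days ahead on poly-D-lysine, aiming for 50 to 70% confluence. Use warm medium and allow 30 minutes on the stage at 37°C with CO2 and humidity.
4. If dots increase while you focus, find cells in transmitted light and reduce the laser power.

Staining parental cells for G3BP1 after identical handling is a useful check. Dots there point to culture conditions, so test for mycoplasma too. If only the pool has dots and sorting fails, use an inducible construct or endogenous tag.

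For existing movies, exclude cells with dots before arsenite, report the fraction excluded, and compare onset within a fixed GFP intensity range, since brighter cells tend to respond earlier.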